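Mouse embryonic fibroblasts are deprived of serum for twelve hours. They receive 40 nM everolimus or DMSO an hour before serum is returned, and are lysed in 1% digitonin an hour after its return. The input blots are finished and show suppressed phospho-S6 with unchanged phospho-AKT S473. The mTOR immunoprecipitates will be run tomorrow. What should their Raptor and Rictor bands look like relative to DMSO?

Most people would reason from the spared AKT signal that only Raptor will fall. However, phosphorylation reflects kinases, phosphatases and feedback, while a partner band scales with captured mTOR × fraction bound × fraction surviving extraction. Steady phosphorylation fixes neither fraction.

Dividing partner by captured mTOR, then drug by DMSO, isolates the change in those fractions' product. Brief everolimus can reduce that product for both partners, so predict both Raptor and Rictor below DMSO. The evidence is narrow, so check about four matched replicates. The ratio cannot reveal whether separation preceded lysis.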